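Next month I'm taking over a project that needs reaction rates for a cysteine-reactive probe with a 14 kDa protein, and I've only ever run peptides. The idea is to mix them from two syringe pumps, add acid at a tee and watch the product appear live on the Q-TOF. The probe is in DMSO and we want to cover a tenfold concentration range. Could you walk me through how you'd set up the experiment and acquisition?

Fixed flows give one reaction time (delay volume divided by flow), so vary the delay tubing for a time course. First quench aliquots by hand, and stay with that if the half-life exceeds a minute.

Otherwise, mix reduced, thiol-reagent-free protein (2 µM final, in ammonium acetate, pH 7.5) with probe at 5 µL/min each, then quench to 1% formic acid. Try five concentrations spanning 20 to 200 µM, all at 1% DMSO, since DMSO shifts charge states. If solubility means spraying 5 to 15%, charge can fall in a heated source, even after acid. This varies between setups, so check the envelope at your actual DMSO level.

Acquire positive MS1 over m/z 600 to 2500, averaging a minute once stable. Deconvolve the whole envelope and fit fraction modified against time to an exponential. The slope of observed rate against concentration gives the second-order constant.

Check the quench by adding acid before probe, which should give no adduct.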